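A reaction optimised with clean material may falter on real samples, because their other constituents enter it too.

Seawater detergents provide one example. When extracts from two collecting cartridges are pooled, negatively charged detergents hide positively charged ones from a dye test, probably by pairing with them. Combining material to gain signal thus loses it.

Blood plasma provides another. Its small solutes, possibly salts, reduce protein cleavage by an added protease. The shortfall worsens at high loading and looks like an effect of the protein itself, but disappears after dialysis. In both cases, the target's companions depress the result.

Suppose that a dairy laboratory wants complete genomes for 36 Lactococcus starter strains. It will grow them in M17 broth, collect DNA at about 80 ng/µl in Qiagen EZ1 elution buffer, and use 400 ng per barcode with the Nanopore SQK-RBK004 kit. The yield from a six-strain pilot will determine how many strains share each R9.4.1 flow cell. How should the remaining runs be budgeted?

The budget assumes that the pilot shows what the DNA can deliver. However, dosing by mass also delivers 5 µl of buffer, which stands where the masking detergents and plasma solutes stood. If it hinders the barcoding transposase, the pilot will understate the attainable yield, and the laboratory will buy too many flow cells.

Dilution does not rescue plasma when the enzyme is reduced in proportion. Here the enzyme dose is fixed, so using less extract does lighten its burden.

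EZ1 eluate is reported to inhibit rapid library preparation beyond 2 µl, with sodium azide an unproven suspect. Prepare the pilot with 2 µl plus 5.5 µl of water, giving 160 ng. Inputs near 125 ng can close bacterial chromosomes, although the evidence is narrow and lactococcal repeats may complicate assembly. Confirm closure in this pilot, then budget from its yield for at least 50× per strain.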